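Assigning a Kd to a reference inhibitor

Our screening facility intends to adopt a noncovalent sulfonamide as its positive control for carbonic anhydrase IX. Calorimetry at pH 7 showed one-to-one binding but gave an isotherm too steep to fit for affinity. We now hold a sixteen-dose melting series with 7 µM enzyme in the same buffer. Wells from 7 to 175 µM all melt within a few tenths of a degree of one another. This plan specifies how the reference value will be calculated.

For a given melting temperature, the calculated Kd is proportional to free ligand. Identical melts at increasing doses therefore imply ever weaker binding, which biases a global fit. Sluggish dissociation may underlie this behavior, although that is unproven.

1. We will confirm the active enzyme concentration, Pt, and fill gaps between 3.5 and 14 µM.

2. Only the blank and the lowest saturating dose, Lt, will determine the estimate: Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku). Here Ku = exp(−ΔGu/RTm), with ΔGu obtained from the blank's Tm and fixed unfolding parameters through the Gibbs–Helmholtz relation. Units will be molar and kelvin.

3. The binding enthalpy will convert this to 25 °C: Kd(298) = Kd(Tm) exp[(ΔHb/R)(1/298 − 1/Tm)].

4. Since this approach is only lightly tested, we will remeasure under weaker binding at pH 5, with unfolding parameters determined there. Both results will be divided by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the inhibitor's pKa (pKs) and that of zinc-bound water (pKz).

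5. Adoption will require these intrinsic constants to match within roughly twofold. Calorimetry at pH 10 will provide an independent check.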